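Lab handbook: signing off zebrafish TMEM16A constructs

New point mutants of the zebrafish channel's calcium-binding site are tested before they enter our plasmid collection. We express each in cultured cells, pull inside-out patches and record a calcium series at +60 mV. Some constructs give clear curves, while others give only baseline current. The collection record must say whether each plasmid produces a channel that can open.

Flat traces arise either from missing channels or from damaged sites that even 10 mM calcium or strontium cannot activate.

1. Choose the activator least affected by mutation, because wildtype potency misleads. Cadmium is a thousandfold weaker than calcium on mouse wildtype, yet opens severe mutants without added cysteines.
2. Pilot it alongside other ions, because zebrafish channels may differ.
3. After calcium, apply 10 mM CdCl₂ without chelators, because micromolar cadmium is insufficient.
4. Accept reversible current absent from untransfected patches as evidence of working channels. Record silence as inconclusive, because patches run down.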